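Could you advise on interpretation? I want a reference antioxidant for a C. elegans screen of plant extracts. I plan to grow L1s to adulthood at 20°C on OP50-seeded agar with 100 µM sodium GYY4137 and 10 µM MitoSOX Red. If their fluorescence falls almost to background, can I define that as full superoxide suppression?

Your reference compound will be in contact with the reagent that judges it. A compound that changes how detection works can move a score without moving the underlying quantity. In bacterial viability tests using a dye enhancer, ampicillin can make survivors look dead, possibly by easing dye entry.

For you, a donor that disabled the probe would set a false floor, making useful extracts look feeble.

So I wouldn't use that definition. Though evidence is limited, GYY4137 can quench MitoSOX on plates at exactly those doses. Check dye with and without donor on worm-free agar and in superoxide-generating buffer. Then try dye-free treatment, three M9 washes and staining on donor-free 10 µM MitoSOX plates, validating this sequence before you screen.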